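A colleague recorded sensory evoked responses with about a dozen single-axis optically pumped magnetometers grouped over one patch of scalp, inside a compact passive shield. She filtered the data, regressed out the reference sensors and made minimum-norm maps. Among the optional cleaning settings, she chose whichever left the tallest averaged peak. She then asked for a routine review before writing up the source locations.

Most people would protect the peak first, but amplitude alone misleads here. First-order homogeneous field correction can halve it while removing proportionally more interference, giving more plausible maps. She should include it provisionally after regression, multiplying both data and lead field by I − N pinv(N), where N holds the n good sensors' unit orientations, and inverting at rank n − 3. Because gains are not guaranteed, she should compare |peak mean − baseline mean| / baseline standard deviation with and without it on identical trials. It stays if that ratio improves across participants and the location is anatomically sensible.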